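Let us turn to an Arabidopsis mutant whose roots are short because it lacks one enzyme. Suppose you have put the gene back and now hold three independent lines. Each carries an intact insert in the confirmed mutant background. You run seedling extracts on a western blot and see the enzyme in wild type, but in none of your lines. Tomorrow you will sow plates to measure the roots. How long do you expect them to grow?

Most people predict short roots and discard the lines, which assumes that a root needs as much protein as an antibody needs to give a signal. Yet an invisible trace of enzyme can support nearly normal growth, so that prediction can miss by almost the entire difference between mutant and wild type. Your working expectation should be long roots. Keep every genetically correct line and sow it beside both controls. We do not know this enzyme's minimum requirement, and some lines may fail, so let the measured roots decide.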